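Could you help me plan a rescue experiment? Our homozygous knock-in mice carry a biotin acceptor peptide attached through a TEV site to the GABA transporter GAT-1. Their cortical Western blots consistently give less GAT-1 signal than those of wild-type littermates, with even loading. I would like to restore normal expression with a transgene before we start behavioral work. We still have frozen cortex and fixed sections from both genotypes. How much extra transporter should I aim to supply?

You may not need any. A tag of only a few kilodaltons can smear a band and weaken its measured signal while the amount of protein stays normal. Even loading does not show that the two forms are detected equally, so a rescue based on these blots could produce overexpression. Set the target after cutting off the tag.

1. Pick a GAT-1 antibody whose epitope stays on the transporter after cleavage.
2. Make fresh lysates from several animals per genotype. Leave out SDS, heating and cysteine-alkylating inhibitors, since these inactivate TEV protease.
3. Halve each lysate, wild type included. One half gets TEV, the other gets buffer, and both get the same incubation.
4. Try the digest on spare material first, using one part TEV to fifty parts protein by mass, at pH 8 with 1 mM DTT, for an hour at 30°C. Add enzyme or time until the transporter loses its tag signal and runs as one band near wild type.
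5. Digest the samples, then denature them and blot the four conditions together. Measure each entire band region, smear included, and normalize to loading.
6. Divide mean knock-in signal by mean wild-type signal to obtain R, once for mock and once for cleaved samples, with confidence intervals across animals.
7. Verify that TEV has not altered the wild-type signal, and stain your sections with an antibody against native GAT-1.

Base your decision on the cleaved R. If it climbs to about one with a reasonably narrow interval, there is no evident shortage to rescue. If it stays low despite complete cleavage, the shortage is probably real, and you need to supply roughly 1 − R of the wild-type amount.

This artifact is documented for just one protein, and some tags do lower expression, so let your own digest decide before you order the transgene.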